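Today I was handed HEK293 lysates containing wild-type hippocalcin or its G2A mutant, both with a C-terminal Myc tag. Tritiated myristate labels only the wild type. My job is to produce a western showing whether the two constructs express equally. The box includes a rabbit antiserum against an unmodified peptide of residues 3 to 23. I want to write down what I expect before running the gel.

A myristoyl group can hide a protein from a serum raised against the bare peptide next to it. So even with equal expression, I should be ready for a strong G2A band and a weak or missing wild-type band.

I am tempted to dismiss this because Gly2 is outside the immunogen and everything will be unfolded. But the lipid stays attached in SDS, and a polyclonal response can concentrate on one epitope right beside it. That explanation is unproven, and the effect is known from just one antiserum, so mine might be fine.

To find out, I will run twofold dilutions of both lysates and probe with the serum and with anti-Myc. Using lanes in the linear range, I will calculate serum over Myc for wild type and divide by the same ratio for G2A. Provided the wild type is mostly modified, a result near one clears the serum for measuring total hippocalcin. A result near zero means it mainly sees unmyristoylated protein. Either way, I will base the expression comparison on Myc.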